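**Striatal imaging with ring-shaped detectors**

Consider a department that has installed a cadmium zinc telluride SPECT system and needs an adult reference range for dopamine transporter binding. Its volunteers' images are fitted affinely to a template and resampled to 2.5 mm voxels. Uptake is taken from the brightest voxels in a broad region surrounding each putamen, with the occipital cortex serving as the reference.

Sharper detectors do not change the geometry of registration. Because striata grow only as about intracranial volume^0.4, affine fitting overenlarges them in small heads. A constant voxel count then selects just the peak and overstates binding.

Instead, select round(640 × DET^0.6) voxels per side, where 640 voxels make 10 mL and DET is the affine's native-to-template volume factor, its determinant. Build the reference range from (selected mean / occipital uptake) − 1.

This correction is not established for every camera or reference region, so confirm that it weakens the dependence of volunteers' ratios on DET.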